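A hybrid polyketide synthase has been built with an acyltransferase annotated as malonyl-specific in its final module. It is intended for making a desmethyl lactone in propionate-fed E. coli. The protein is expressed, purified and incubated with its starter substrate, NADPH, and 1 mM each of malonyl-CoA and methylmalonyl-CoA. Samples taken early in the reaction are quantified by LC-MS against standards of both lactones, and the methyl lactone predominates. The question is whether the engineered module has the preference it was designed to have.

A product ratio reflects both the enzyme and its substrates. As a working model, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the selectivity of the whole module. The ratio can mislead when it comes from living, propionate-fed E. coli, because feeding boosts methylmalonyl-CoA while malonyl-CoA stays scarce. Such cells need an added malonyl-CoA supply before a domain can be judged.

Here, however, the protein was purified and given equal amounts of both extenders, and sampling took place before either could run low. The concentration term is about one, so the product ratio can be read directly.

Convert each peak area to a molar amount using its standard, divide desmethyl by methyl, and report the mean and spread of replicate reactions along with the substrate concentrations. Since the value is below one, this module prefers methylmalonyl-CoA under the assay conditions and has missed its design goal. The ratio does not reveal which part of the module is responsible. Proceed with the usual checks of the domain's annotation, the swap junctions and the protein's folding.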